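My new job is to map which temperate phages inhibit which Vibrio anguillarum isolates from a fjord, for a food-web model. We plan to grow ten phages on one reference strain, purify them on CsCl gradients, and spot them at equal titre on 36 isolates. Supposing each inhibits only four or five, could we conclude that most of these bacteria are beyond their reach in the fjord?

The usual worry would be soluble inhibitors mimicking phage zones, but the gradients should remove those. What bothers me more is using one laboratory history to represent many natural ones. Performance in a test often reflects the conditions just before it. Predatory bugs recently given rich food take far fewer poor prey than bugs kept on those prey, probably because they have reserves, so one feeding regime predicts another badly.

My phages will all emerge from one strain, whereas wild ones emerge from various hosts, probably with different DNA methylation. A sparse map could omit many links and make the phages seem ecologically minor.

I could conclude only that these stocks are narrow. Another propagation host can broaden spot-test range severalfold, even with the genome unchanged and the particles purified. I'll add at least one more permissive host, whether or not its restriction-modification genes match, and test the stocks together at equal titre in triplicate. I'll map each host's stocks separately, and plate dilutions before counting any zone as productive infection.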